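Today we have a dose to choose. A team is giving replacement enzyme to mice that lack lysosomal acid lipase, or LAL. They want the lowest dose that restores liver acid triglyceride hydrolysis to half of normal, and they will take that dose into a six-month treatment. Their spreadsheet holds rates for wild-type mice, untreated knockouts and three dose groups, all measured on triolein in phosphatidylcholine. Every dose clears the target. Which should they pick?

They cannot pick yet. Look first at the untreated knockouts, because those may clear the target too. LAL needs negatively charged phospholipid to work properly, and this substrate offers none. The liver's other acid lipases manage without it, so an animal with no LAL can score around a hundred percent. You could spend six months giving a useless dose.

Go back to the frozen livers. Make up 300 micromolar triolein with 45 micromolar phosphatidylcholine and phosphatidylinositol, three to one by moles. Assay at pH 4.5, with vehicle and with 20 micromolar Lalistat 2, which blocks LAL. Call the difference between those rates L, and record the resistant rate separately.

Now the fraction restored is treated L minus untreated L, all divided by wild-type L minus untreated L. Choose the lowest dose that reliably exceeds one half.

We have only slim evidence on how completely the deficiency gets hidden, so run the control livers on both emulsions and see whether the gap opens. Save the original emulsion for a project on those other lipases.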